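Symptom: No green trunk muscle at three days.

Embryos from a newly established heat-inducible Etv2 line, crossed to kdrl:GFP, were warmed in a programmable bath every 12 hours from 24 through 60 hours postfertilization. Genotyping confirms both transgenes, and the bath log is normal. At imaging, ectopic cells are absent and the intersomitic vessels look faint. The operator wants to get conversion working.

Likely cause: Etv2 was induced too often. It normally acts transiently, and repetition can extinguish even a direct target's reporter. Four shocks at this spacing leave essentially no ectopic signal, so adding more is unlikely to help.

Remedy: Heat once at 24 hours, for 30 minutes at 38.5°C, and expect plentiful ectopic cells at 72. Support is qualitative, so run two-shock and four-shock groups alongside, with equally heated noncarriers.

Exception: Human cells in culture can convert with ETV2 on for days. For them, also test continuous induction with and without withdrawal.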